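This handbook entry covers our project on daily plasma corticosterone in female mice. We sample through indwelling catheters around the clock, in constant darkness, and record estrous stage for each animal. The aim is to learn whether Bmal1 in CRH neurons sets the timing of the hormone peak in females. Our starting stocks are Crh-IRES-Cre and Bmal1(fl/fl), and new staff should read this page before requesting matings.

1. Plan for two Cre copies in every knockout. The customary single copy can leave BMAL1 in paraventricular CRH neurons, producing normal hormone profiles and a false negative.
2. Mate the stocks, then mate Crh(Cre/+); Bmal1(fl/+) offspring to Bmal1(fl/fl). Intercross the resulting Crh(Cre/+); Bmal1(fl/fl) animals. Order generously, since only about one pup in eight will be a female Crh(Cre/Cre) knockout.
3. Type the wild-type and knock-in Crh alleles, because heterozygotes and homozygotes both give a Cre band.
4. Maintain Crh(Cre/Cre); Bmal1(+/+) females to reveal effects of the insertion itself. Stop using homozygotes if these controls are abnormal.
5. Co-stain CRH and BMAL1 in one-copy and two-copy floxed females before scaling up. Support for this approach is limited, comes from males and is mixed across labs, so we must confirm deletion here.
6. Pool control genotypes only if they retain BMAL1 and have similar rhythms, since partial deletion would blur the comparison.
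7. Determine individual peak times and apply a Rayleigh test, because group means hide scattered timing.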